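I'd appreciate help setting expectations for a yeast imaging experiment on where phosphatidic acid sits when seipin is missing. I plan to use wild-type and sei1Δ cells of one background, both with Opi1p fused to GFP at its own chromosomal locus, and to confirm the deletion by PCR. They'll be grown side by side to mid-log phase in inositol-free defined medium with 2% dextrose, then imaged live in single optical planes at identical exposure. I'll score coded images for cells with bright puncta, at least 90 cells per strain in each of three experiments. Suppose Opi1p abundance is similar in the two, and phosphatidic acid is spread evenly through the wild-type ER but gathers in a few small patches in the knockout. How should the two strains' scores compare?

The sei1Δ strain should have a clearly higher fraction of cells with bright puncta, while the wild type should score low.

Without inositol, phosphatidic acid levels are relatively high, which keeps much of Opi1p on the ER. In the wild type, evenly spread lipid should therefore give a smooth nuclear rim, with some peripheral ER signal. In the knockout, Opi1p-GFP should concentrate at the patches. Opi1p also binds the ER protein Scs2p, but that anchor is present in both strains and works together with lipid binding, so it should not stop the reporter from following the patches you have assumed. Similar abundance and identical exposure make the brightness comparison fair.

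A single optical plane will miss patches above or below focus, so the knockout score will underestimate the fraction of cells that have them. That narrows the gap without reversing it. The exact percentages can't be predicted, but at least 270 coded cells per strain across three experiments should readily reveal a substantial excess in the knockout.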